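The clear circle around a sulfonamide spot can be empty after two days even when resistant E. coli mutants are sitting in it. That wait suffices for most antibiotics, but under this drug the survivors grow so slowly that plates need about a week.

Red blood cells treated with Yoda1, an ion channel activator, can be similarly deceptive. They dehydrate within minutes in calcium-rich saline, yet need around six hours in culture medium, probably because it holds less calcium. Sampled at the saline time, they seem unaffected. The mechanisms differ, but each routine closes the observation before a slower response can show.

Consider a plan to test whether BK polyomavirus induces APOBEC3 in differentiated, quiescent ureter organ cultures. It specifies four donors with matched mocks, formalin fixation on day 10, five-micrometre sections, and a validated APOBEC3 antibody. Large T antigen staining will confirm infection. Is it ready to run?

Everything rests on one stopping point, with nothing to show that a slow response would have surfaced by then. An unstained section would be as ambiguous as the empty circle or the unchanged red cells, and four donors could agree on a false negative.

The date must move. In this tissue, viral proteins can be widespread at day 14 while APOBEC3 is scarcely detectable. It comes with the lytic stage, chiefly in virus-negative cells around those being expelled.

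1. Fix infected and mock pieces at about day 21.
2. Look for nuclear inclusions and VP1-positive cells leaving the surface.
3. Score infected, adjacent and distant cells separately at several levels, alongside a positive staining control.
4. If viral proteins appear without extrusion or APOBEC3, fix later for subsequent donors, provided mocks stay healthy.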